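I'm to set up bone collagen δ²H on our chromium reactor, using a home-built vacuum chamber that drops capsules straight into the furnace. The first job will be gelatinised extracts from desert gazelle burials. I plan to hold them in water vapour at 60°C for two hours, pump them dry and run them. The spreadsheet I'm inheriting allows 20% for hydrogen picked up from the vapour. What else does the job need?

That 20% needs replacing. Under these conditions in an online, evacuated autosampler, gelatinised collagen from hyperarid sites exchanges only about 6% of its hydrogen, so I could overcorrect by tens of per mil. Labs get different results, and my chamber needs its own check. I'll start by equilibrating paired aliquots with waters about 1000‰ apart. Then f = aliquot difference / (α × water difference), with α my stated fractionation factor. I'll confirm that longer equilibration leaves f steady, then correct every gazelle with its own measured fraction.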